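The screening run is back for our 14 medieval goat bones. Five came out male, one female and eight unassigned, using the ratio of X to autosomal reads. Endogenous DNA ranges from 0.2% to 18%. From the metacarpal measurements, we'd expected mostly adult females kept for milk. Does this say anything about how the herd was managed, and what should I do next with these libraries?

It says little about management yet, because your missing females may be among the eight unassigned. Five males out of six is also compatible with an even sex ratio. If the male excess holds, wethers could explain the mismatch, since their slender metacarpals can pass for female. The deposit could also reflect butchery or skin working rather than the living herd.

I'd proceed in this order:

1. Count unique reads with mapping quality of at least 30. The poorer libraries probably have too few, and about 10,000 usually gives a clear ratio.
2. Check the reference and script. The goat ARS1 assembly has X in separate scaffolds, and miscounting them can make females look male. Length-normalised ratios are ideally 0.5 and 1.0, but an imperfect assembly may pull females below the usual 0.8 cutoff. Plot all 14 with confidence intervals. If well-covered unassigned libraries cluster at roughly twice the male ratio, they are probably females, and need cutoffs set between the clusters, as more reads won't remove the shift. Verify this with downsampled goats of known sex, processed identically.
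3. Sequence the libraries still short of reads further, pooling by endogenous content. At 0.2%, 10,000 goat reads takes at least five million raw reads, while at 2% it takes 500,000. If duplication is already high, make new libraries, preferably single-stranded.
4. Confirm the species by competitive mapping against sheep and goat, and check side, size and context so no animal is counted twice.

Then plot metacarpal length against shaft breadth, labelled by genetic sex, to recalibrate the wider assemblage. A case for dairying will also need age-at-death data, because males culled as kids are missing from adult measurements.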